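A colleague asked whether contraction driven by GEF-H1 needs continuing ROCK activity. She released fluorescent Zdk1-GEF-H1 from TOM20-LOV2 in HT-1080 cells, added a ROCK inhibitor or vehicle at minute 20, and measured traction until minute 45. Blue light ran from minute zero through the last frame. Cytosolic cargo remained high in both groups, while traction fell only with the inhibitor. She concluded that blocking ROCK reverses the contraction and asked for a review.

The blue light stayed on through the final frame, so high cytosolic cargo is exactly what she should see. The plain anchor's tendency to aggregate matters when darkness is supposed to return GEF-H1 to mitochondria, because recapture can fail despite fast LOV2 reversion. Her reversal comes from a drug acting downstream and asks only for sustained release, which this anchor provides. She needs neither a redesigned anchor nor selection for recovering cells. Her reading is sound. She should calculate each cell's traction change after treatment and compare inhibitor with vehicle across independent experiments.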